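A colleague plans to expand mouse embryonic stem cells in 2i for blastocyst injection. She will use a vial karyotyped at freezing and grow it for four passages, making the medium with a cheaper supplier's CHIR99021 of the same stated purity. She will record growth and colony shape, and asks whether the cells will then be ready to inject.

The CHIR99021 supplier changes after her only karyotype. In rat ES cells, such a change can leave half or more aneuploid within a few passages, despite matching labels and normal growth. That isn't established for mouse, but deserves checking before injection. She should split one unexposed, karyotyped vial between both products, passage at least three times, and count about 55 metaphases each. The injection cells stay in the proven product unless the new one meets her euploidy threshold and the 95% confidence interval on the difference excludes an unacceptable drop.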